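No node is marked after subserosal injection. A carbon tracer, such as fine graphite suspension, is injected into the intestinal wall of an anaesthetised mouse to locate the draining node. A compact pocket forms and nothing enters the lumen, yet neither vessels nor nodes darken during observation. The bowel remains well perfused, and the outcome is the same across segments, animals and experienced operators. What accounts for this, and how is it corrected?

The tracer is the likeliest problem. Lymphatic uptake is best at roughly 10 to 100 nm, whereas even fine graphite is usually micron-sized and aggregates, which is probably why it stays in a correctly placed pocket. India ink can also fail to drain here.

Switch to black Chinese calligraphy ink, such as AMI, which stays local and reaches the node within seconds. Inject 10 µl subserosally through a 29G or finer needle. Keep the bowel warm and moist, watch continuously and photograph at one minute. Brands may differ, so try yours as supplied in the ileum first.

To confirm the cause, inject the ink beside a graphite pocket. If that also stays put, change brand and relieve any mesenteric tension or compression. Evans blue (1 to 3 µl at 1%) can check flow within minutes, but may spread too widely to match a segment to its node.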